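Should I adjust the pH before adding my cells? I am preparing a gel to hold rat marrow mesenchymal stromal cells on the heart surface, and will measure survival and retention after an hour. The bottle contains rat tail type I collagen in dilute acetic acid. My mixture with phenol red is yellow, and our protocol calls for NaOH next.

That yellow color comes from the acid that keeps collagen dissolved. Go ahead and neutralize it.

Adding base first causes trouble with the self-assembling peptide PuraMatrix, which clumps, kills more cells and, if then sonicated, fails to stay on the heart. Your bottle holds collagen, which normally needs neutralization and warmth to form its fibril network.

Working on ice, add one tenth of the final volume as 10× buffer, adjust to about pH 7.4 with NaOH, and mix in the cells. Let it set at 37°C, and measure survival and retention as planned.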